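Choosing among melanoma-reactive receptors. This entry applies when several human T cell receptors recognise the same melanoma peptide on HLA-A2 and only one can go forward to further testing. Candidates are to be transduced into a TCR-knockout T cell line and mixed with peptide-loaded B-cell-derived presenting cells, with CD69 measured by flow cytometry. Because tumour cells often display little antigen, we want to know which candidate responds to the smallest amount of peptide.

Base the choice on a titration that includes a reading at about 4 hours. In transduced lines, a single overnight dose can give matching CD69 from receptors whose early sensitivities are about tenfold apart. This is known for an MR1-reactive pair and is untested for peptide–HLA, so treat an overnight match between candidates as unresolved.

1. Check surface CD3 and peptide–HLA tetramer binding. Poor display of a receptor could otherwise be mistaken for poor recognition.
2. Load presenting cells with tenfold peptide dilutions, running from no detectable response up to a maximal one. Sensitivity is a dose, so it takes a curve to measure it.
3. Prepare two identical plates, starting with 100,000 T cells and 50,000 presenting cells per well in triplicate. Include the knockout line to show receptor-independent background.
4. Coat separate wells with OKT3 at 1:100 overnight at 4 °C, wash three times, and add 250,000 T cells per well when the cocultures start. This stimulus skips peptide recognition, so similar responses exclude a general signalling defect.
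5. Stop one plate at 4 hours and the other at 20, each with its own anti-CD3 wells. This step matters most. The early plate is meant to catch a gap that could be gone by morning, and the pair shows which time suits these receptors.
6. Wash in PBS and stain for CD20, CD69 and CD3ε at 1:300 each. Analyse live, single, CD20-negative events so that presenting cells do not contribute to the signal.
7. Plot CD69 mean fluorescence intensity against peptide dose, and select a time and subsaturating doses at which the curves separate. If they overlap at both times, sample earlier or measure CD3ζ phosphorylation, which reports signalling within minutes, before recording a tie.
8. At the selected time, read off the dose each candidate needs for the same CD69 intensity. Advance the candidate that needs the least peptide.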